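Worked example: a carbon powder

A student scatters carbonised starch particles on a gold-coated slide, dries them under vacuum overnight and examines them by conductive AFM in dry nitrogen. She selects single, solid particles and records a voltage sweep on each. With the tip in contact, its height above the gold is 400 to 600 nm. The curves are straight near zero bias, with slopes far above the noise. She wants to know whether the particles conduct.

Hastily dismissing these currents as leakage would discard a sound result. Leakage between tip and substrate can masquerade as particle conduction at heights up to about 20 nm. Findings on that limit vary between laboratories, so check it with insulating and conducting reference particles whenever you work near it. Here, however, the tip rests at least 400 nm above the gold on a dry specimen, well outside that range. The student should fit dI/dV near zero bias as usual and report that the particles conduct, without quoting an absolute conductivity.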